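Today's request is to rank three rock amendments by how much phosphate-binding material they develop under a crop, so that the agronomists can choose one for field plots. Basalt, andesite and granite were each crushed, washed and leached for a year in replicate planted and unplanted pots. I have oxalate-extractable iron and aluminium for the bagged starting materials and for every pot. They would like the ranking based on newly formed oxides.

I cannot rank new oxides by subtracting the bagged values. Fresh crushed rock itself dissolves in oxalate, even after washing, and that contribution fades with leaching. Basalt especially could score below zero and come last while still forming oxides.

I will send initial and final oxalate-extractable pools, plus planted minus equally leached unplanted pots for each rock as the relative crop effect. Final pools only cap the new oxides that oxalate recovers. I will mark the requested ranking unresolved and suggest examining the grains and measuring phosphate sorption directly before they choose.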